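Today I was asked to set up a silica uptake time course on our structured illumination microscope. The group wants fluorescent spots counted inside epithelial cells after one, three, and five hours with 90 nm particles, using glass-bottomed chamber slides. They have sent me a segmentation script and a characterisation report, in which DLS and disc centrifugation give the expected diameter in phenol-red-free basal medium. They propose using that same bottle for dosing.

I will add 10% fetal bovine serum before the particles go in. The report cannot tell me what happens on membranes, where silica without serum can pile into micrometre-wide clumps. Our camera has a limited range, just as a STED detector does, so clumps would saturate it at settings that reveal single particles, and the script could not divide them. This advice comes from limited STED experience, so I will examine exposed cells at every time point and cut the dose if clumps appear. My curve will represent uptake with serum present.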